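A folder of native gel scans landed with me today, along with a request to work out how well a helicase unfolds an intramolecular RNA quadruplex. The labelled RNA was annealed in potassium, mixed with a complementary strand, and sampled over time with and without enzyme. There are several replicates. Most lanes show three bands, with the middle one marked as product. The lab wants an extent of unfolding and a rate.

A hasty result would credit all the product to the intramolecular fold, when possibly none came from it. Three bands suggest that an intermolecular quadruplex is present too. Either form ends up as the same duplex, so the enzyme could be taking apart multistrand assemblies and leaving my target alone. Control subtraction cannot tell me which happened, and ignoring the third band would make the apparent yield larger still.

I need firm assignments first. I expect the intramolecular form (M) to run fastest, then duplex (D), then the intermolecular form (H). I will check against folded RNA by itself, a duplex standard and a lithium annealing, which should reduce H. If the slow band appears without protein, it is not bound enzyme.

For every lane, controls and time zero included, I will take T = M + D + H, plus any other RNA I find. Then I will plot m = M/T, d = D/T and h = H/T through time for both conditions.

The requested extent is U(t) = 1 − m(t)/m(0), and I will calculate the matching loss for h. Everything turns on whether m drops across replicates, and drops further than with the complementary strand alone. If it stays level, my answer is no detectable intramolecular unfolding, even beside a strong product band. I would then ask for an activity check on a less stable, two-tetrad quadruplex.

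Only declining fractions get fitted, using f(t) = c + A·exp(−kt). Each apparent k goes beside its species' initial abundance. To trace the product, I will compare the size and speed of each loss with the rise in d.

I should not presume the outcome, since the evidence for such selectivity is thin and this helicase may open both forms. My report must also say that unfolding reversed before capture goes unseen, and that any interconversion makes these losses net changes.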